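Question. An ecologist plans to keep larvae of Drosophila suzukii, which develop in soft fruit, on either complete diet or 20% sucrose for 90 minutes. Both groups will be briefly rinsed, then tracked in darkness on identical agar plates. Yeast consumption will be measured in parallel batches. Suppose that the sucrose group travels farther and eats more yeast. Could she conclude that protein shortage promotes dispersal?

Model answer. Sticky residue might alter traction, but both groups are rinsed and crawl on the same surface.

The weakness is that her diets differ in their physical properties as well as their nutrients. When one manipulation shifts two conditions, two outcomes can rise together for unrelated reasons, and their agreement gives false reassurance.

The sugar solution lacks protein and is also osmotically strong. Missing protein could account for the feeding while water loss accounts for the travel, in which case she would exaggerate the influence of nutrition on dispersal. In D. melanogaster, this exposure about doubles drinking, probably through dehydration, and plain water restores ordinary crawling with no protein given. A species that lives in ripening fruit may tolerate sugar differently, so for her larvae this remains a suspicion.

She could report an increased yeast appetite, but it would not establish why the larvae move farther. Each outcome requires its own reversal test. She should measure drinking, give some sucrose-treated larvae 15 minutes on water, and compare their travel and yeast intake with those of fed larvae and larvae still on sucrose. If travel returns to the fed level, water balance is implicated. If it stays high, she should next restore protein and measure travel again.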